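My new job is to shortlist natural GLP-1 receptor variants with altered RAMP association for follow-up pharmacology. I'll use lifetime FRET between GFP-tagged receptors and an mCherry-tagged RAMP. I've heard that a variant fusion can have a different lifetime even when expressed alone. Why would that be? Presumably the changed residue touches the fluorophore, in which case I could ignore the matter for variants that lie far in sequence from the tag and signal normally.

The effect is real in a TGR5 construct that signals normally and is mutated far from its tag, and it rivals FRET in size. My contact explanation is only a guess, though. I can't even assume the changed residue is to blame, so I have no grounds for exempting any GLP-1 receptor variant.

Borrowing wild type's baseline could fake a gain or loss of association. Each session, I'll measure every variant alone (τD) and with tagged RAMP (τDA), then build the shortlist from E = 1 − τDA/τD.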